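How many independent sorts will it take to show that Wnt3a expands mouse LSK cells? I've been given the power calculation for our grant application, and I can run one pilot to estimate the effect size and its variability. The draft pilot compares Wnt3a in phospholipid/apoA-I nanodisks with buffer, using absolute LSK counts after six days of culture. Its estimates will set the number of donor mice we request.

That draft risks inflating the effect and leaving us short of mice. The carrier preparation by itself boosts total and LSK counts in six-day cultures, despite giving no measurable β-catenin signal at one day, so a gain over buffer isn't all attributable to Wnt3a.

I'll split each pilot sort three ways for the entire culture: buffer, loaded disks, and dose-matched empty disks made in parallel from the same stocks. Buffer will reveal the carrier's activity. Into the power calculation go the mean and standard deviation of the loaded-minus-empty differences across sorts.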